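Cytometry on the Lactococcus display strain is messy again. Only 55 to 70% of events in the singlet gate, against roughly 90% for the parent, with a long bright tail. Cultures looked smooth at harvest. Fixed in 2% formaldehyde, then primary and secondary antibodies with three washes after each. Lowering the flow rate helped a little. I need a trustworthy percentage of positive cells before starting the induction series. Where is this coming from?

My best bet is that the extra events are cell clumps formed during staining. Bivalent antibodies can bridge cells carrying plenty of antigen, and repeated pelleting packs them together. The other candidates are fixation of a poorly dispersed pellet, and longer chains or small clusters caused by the display itself, which a smooth culture can hide. The displayed protein might also make cells harder to separate once pelleted, even if they never clump in culture.

Check both strains by phase contrast and scatter at harvest, after fixation and after each antibody. The first step at which they diverge narrows down the cause. Take a sample of each through the same spins without antibody, to separate bridging from pelleting alone.

If it is the antibodies, reduce cells to about 10 million per mL and titrate to saturation. A labelled primary saves washes, while Fab reagents prevent bridging at their step. Use PBS with 1% BSA and 0.05% Tween 20, and try two washes at 3,000 g for three minutes. If pelleting alone does it, use fewer, gentler spins and resuspend fully each time. If it is fixation, disperse washed cells fully before adding formaldehyde while mixing. For chains present at harvest, try vigorous vortexing or brief bath sonication before staining, checking that the signal survives.

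Your current percentage could be biased either way, since gating discards clumped positives while a mixed clump scores as one positive. Aim for singlet recovery near the parent's, run slowly, and set the threshold on identically stained parent. Validate this at your strongest induction, where bridging is likely to be worst. If clumps persist, score a few hundred cells by fluorescence microscopy.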